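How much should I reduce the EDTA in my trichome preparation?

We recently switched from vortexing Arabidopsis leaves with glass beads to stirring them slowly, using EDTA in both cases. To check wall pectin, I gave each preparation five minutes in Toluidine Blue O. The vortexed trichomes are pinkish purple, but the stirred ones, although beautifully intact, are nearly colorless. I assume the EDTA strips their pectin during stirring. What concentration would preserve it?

Leave the stirred trichomes in the dye for at least an hour before you change the EDTA. Gently released cells are usually pale at five minutes and turn pinkish purple later. Beads probably damage the wall and let dye in sooner, although that explanation is unproven. Your darker vortexed sample therefore does not demonstrate better pectin retention.

Wash the cells into phosphate-buffered saline and transfer 20 µL with a cut tip. Add 20 µL of 0.02% (w/v) aqueous Toluidine Blue O, a conventional starting concentration, and incubate in the dark. Rinse briefly if the background interferes, mount in buffer, and count pinkish purple, faint and clear cells separately.

An hour works but is not a known minimum. Try 5, 30, 60 and 120 minutes, then adopt a time at which the positive fraction has leveled off in both preparations.

Also put a stirred aliquot in Ruthenium Red. Red walls mean pectin is present. Suspect depletion only if both this stain and prolonged Toluidine Blue O are weak, and confirm it chemically. Neither stain excludes partial loss.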